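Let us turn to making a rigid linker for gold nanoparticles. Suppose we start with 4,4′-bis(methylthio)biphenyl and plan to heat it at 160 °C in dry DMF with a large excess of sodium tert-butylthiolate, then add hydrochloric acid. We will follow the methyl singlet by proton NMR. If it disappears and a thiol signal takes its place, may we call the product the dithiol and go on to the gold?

Yes, we may. You might hesitate, because this same recipe takes 2,2′-bis(methylthio)-5,5′-bis(corannulyl)-1,1′-biphenyl mainly to a dibenzothiophene. One sulfur is lost and the other ends up bridging the two rings. With that substrate, you count sulfurs by accurate mass before naming the product.

But look at where our sulfurs sit. The bridge in a dibenzothiophene joins two carbons ortho to the biaryl bond. Our sulfurs are para, at opposite ends of a rod, and neither can reach the other ring. Nor can they reach each other to form a disulfide within one molecule. The ordinary expectation holds, and so does the ordinary procedure.

First, heat the substrate and thiolate in dry DMF under nitrogen. The thiolate takes the methyl group from each sulfur, and excluding air keeps the resulting arenethiolates from oxidizing.

Second, cool the mixture and acidify it in the hood, with a bleach trap on the outlet for the volatile thiol. This protonates both ends of the linker.

Third, collect the solid, wash it with degassed water to remove salts and DMF, and dry it under vacuum.

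Fourth, record the spectrum. The SMe singlet near δ 2.5 should be gone. In deuterochloroform, look for an SH signal near δ 3.5 that integrates to two protons against eight aromatic protons, which appear as the familiar pair of apparent doublets. A remaining methyl signal means that the reaction is incomplete and needs further treatment. A low SH integral accompanied by poorly soluble material suggests disulfide links between molecules, which you can reduce back to thiols.

Finally, store the product under inert gas. When the methyl signal is absent and the integrals fit, write biphenyl-4,4′-dithiol on the label and go on to the nanoparticles.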